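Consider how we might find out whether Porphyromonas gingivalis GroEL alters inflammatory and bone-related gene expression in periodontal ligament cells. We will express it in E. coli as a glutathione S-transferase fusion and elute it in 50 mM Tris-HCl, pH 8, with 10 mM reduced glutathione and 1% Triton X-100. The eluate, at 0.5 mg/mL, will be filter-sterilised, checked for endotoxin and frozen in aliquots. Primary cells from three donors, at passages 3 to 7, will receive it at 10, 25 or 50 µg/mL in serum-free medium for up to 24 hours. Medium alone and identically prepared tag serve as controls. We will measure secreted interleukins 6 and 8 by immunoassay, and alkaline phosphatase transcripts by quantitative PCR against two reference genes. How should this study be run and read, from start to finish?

Start with what accompanies the protein into the wells. From a 0.5 mg/mL stock, your doses require 50-, 20- and 10-fold dilutions, giving 0.02%, 0.05% and 0.1% Triton X-100. All exceed its critical micelle concentration of roughly 0.015%, and the highest is a standard lysis concentration. Without serum, expect severe damage at the lowest dose and rapid lysis at the others. Cytokines would reflect leakage or halted secretion, and RNA would be scarce. Identically prepared tag would kill cells too, and reference genes cannot rescue that comparison.

Endotoxin is the other concern, since GroEL can carry bacterial lipids, small amounts can induce these interleukins, and Triton can interfere with the endotoxin assay.

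As written, the study would measure detergent toxicity, so change the preparation first. Wash the column thoroughly and elute without Triton, then exchange into PBS. Existing stock needs detergent-removal resin, because dialysis removes Triton poorly. Deplete endotoxin, measure it with spike recovery, and recheck protein concentration after filtration. Confirm viability and LDH release at every dose over 24 hours, then treat passage-matched cells alongside medium, final buffer, equimolar tag and protease-digested protein. Collect RNA and supernatants at an early time and at 24 hours, check reference gene stability, and compare within donors. Dose-dependent increases in interleukins or changes in alkaline phosphatase transcripts support a GroEL effect only if cells remain healthy, the response exceeds the tag control, and digestion abolishes it.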